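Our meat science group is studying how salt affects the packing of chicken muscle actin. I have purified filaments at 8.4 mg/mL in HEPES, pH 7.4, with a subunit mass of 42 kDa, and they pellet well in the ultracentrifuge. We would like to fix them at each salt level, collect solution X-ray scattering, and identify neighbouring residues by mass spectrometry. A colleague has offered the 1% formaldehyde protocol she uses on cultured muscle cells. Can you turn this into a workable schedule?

Scattering at low angles is weighted heavily toward the largest particles, so even modest clumping during fixation can overwhelm a real structural difference. Your colleague's recipe can aggregate purified proteins and disorder filaments within ten minutes, and you could mistake that for an effect of salt. Build the schedule around BS³ instead. You can expect 1-10 mM to leave curves nearly unaltered for as long as an hour.

First, divide each preparation into a treatment portion, an untreated reference and a background portion. Centrifuge the last before adding any reagent, and keep its supernatant.

Next, make fresh BS³ in your HEPES buffer. To find the molar excess, multiply its concentration in mM by the mass in kDa and divide by the protein concentration in mg/mL. For you, 1 mM gives fivefold per subunit and 2 mM gives tenfold. Try both on filaments and supernatant, stopping aliquots at 15, 30 and 60 minutes with 50 mM Tris, pH 8. Keep the lowest dose and shortest time that show sufficient linkage on a denaturing gel.

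At the instrument, subtract from each sample the supernatant given the same treatment for the same time. Compare the result with the untreated reference. A condition fails if filament oscillations wash out or intensity climbs below about q = 0.5 nm⁻¹. A rise following q⁻⁴ points to big, dense aggregates. Evidence for filaments is thin, so repeat this check at every salt level.

Finally, remove links that also appear in the supernatant from your mass spectrometry list, and test the rest against a Cα separation of about 30 Å. Damaged filaments can still yield mostly plausible links, so this cannot overrule a failed curve.

Should BS³ be unobtainable, 0.1% formaldehyde largely preserves scattering for about 20 minutes. Quench by then with 500 mM Tris, pH 8, and do not heat the gel samples.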